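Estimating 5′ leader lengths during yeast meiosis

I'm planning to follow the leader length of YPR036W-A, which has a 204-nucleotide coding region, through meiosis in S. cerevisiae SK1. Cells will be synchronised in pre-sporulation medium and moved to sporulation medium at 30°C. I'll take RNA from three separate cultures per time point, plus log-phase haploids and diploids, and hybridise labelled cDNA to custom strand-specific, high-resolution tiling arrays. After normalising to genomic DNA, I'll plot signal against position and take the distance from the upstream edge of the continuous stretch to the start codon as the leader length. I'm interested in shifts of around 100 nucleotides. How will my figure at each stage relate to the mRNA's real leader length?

A strand-specific tiling array reports how much RNA covers each probe, and normalising to genomic DNA removes much of the variation in probe affinity. A transcript appears as a plateau whose upstream edge marks its start. With probes spaced several nucleotides apart, that edge can usually be placed to within roughly 10–30 nucleotides, comfortably less than the shifts you want to see.

The probes cannot show that neighbouring signals belong to one molecule, so could a separate RNA pass for a longer leader? It would have to lie on the same strand, end within a few probes of your gene's start site, and be abundant enough to continue the plateau. To mimic a 100-nucleotide extension, it would also have to be only about 100 nucleotides long. An ordinary neighbouring mRNA would add a much longer block, and most short cryptic transcripts are rapidly degraded. Nothing here suggests that coincidence, whereas alternative start sites are common in yeast meiosis.

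Your figure should therefore match the real leader length at each stage to within a few tens of nucleotides, wherever the gene is expressed well above background. Where long and short forms coexist, the outer edge will give the longest reasonably abundant leader, with a step up in signal where the shorter one begins. Shifts of around 100 nucleotides should be clear across your three cultures.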